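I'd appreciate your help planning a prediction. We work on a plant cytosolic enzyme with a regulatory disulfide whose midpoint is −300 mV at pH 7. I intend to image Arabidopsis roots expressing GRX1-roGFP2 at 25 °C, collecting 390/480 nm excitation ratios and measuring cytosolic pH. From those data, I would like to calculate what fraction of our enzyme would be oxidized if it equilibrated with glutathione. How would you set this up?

Your prediction rests most heavily on the midpoint you assign to the sensor. GRX1-roGFP2, once purified, titrates around 10 mV more negative than free roGFP2. Should that hold in roots, the familiar −280 mV could make an enzyme that is about 30% oxidized appear half oxidized. The shift may instead come from the titration, so calibrating your construct is reasonable but is not proven to be more accurate in cells.

1. Purify your exact fusion and free roGFP2. Incubate them in parallel for 2–3 hours in degassed DTT mixtures at pH 7.0, with potentials set by −323 + 12.85 ln([oxidized DTT]/[reduced DTT]) mV.

2. From each ratio R and that protein's endpoints, calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where k is the oxidized-to-reduced intensity ratio at 480 nm. Obtain E°′ by fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)].

3. Look for bias using triplicates under strict oxygen exclusion. Begin from both redox states, read at 3 hours and again later, and repeat at four times the buffer concentration with unchanged ratios. Any dependence on these conditions means the titration needs fixing. Stable, matching midpoints justify the shared value. A stable gap beyond the scatter justifies the fusion's value and argues against bias, without revealing the cause.

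4. Measure root endpoints separately with 10 mM DTT and 25 mM H₂O₂. Convert the ratios using your midpoint, then subtract 59.16 × (pH − 7) mV. If readings approach the edges of 10–90% oxidation, bring in a second sensor of overlapping range.

5. Adjust the enzyme's midpoint, Em, to the same pH. For a two-electron disulfide, its oxidized fraction is 1/{1 + exp[(Em − E)/12.85]}.

Publish that fraction with the sensor midpoint and pH you used. If you can't run the titration, calculate with −290 mV and show the range of fractions for 10 mV on either side.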